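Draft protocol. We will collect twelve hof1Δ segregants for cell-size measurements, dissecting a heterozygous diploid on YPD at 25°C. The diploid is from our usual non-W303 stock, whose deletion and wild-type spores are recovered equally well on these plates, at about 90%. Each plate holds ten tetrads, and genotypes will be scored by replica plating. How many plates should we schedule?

Comments. Any estimate assumes that the mutant survives the chosen pairing of medium and temperature, and coolness alone cannot promise that. In W303, these spores die on YPD at 25°C, although most grow on synthetic glucose medium, so extra YPD plates would achieve nothing.

That problem depends on background, however, and your stock already recovers well under precisely the proposed conditions. You can calculate from ordinary segregation.

1. Schedule one YPD plate of ten tetrads, giving twenty deletion spores and about eighteen mutant colonies.
2. Incubate at 25°C for your normal period.
3. Score the genotypes, pick twelve mutants, and maintain them on YPD.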